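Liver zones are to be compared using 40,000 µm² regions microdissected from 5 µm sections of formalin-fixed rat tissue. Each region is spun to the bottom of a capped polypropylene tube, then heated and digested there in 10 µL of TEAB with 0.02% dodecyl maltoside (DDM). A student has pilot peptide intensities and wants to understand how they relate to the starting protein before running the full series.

Begin with a mass balance. If a region contains protein mass M, a fraction E is extracted and digested, and mass A sticks to surfaces, the amount recovered is R = EM − A. A peptide's intensity is roughly proportional to its recovered amount.

Until the supply of protein becomes limiting, A is approximately qS, where S is the wetted area and q is the mass bound per unit area. The fractional loss is therefore qS/(EM), which grows as samples shrink. DDM helps by lowering q, and is worthwhile whenever the material saved outweighs any cost of adding it.

That balance can reverse in a droplet hanging from Teflon. Both q and S are probably small there, and identifications can be highest with no DDM. Laboratories report mixed outcomes, so check matched regions with and without detergent if you ever adopt that format.

Here the liquid wets a polypropylene tube throughout. The adsorption term matters, and the usual preparation should go ahead.

1. Cut equal areas at equal thickness, so that M is comparable between zones.
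2. Spin each piece down and confirm that it is covered by the 10 µL of buffer, keeping the 0.02% DDM to reduce q.
3. Decrosslink with the established heating programme and a heated lid, so that extraction is consistent and the sample stays wet.
4. Cool, spin down and digest with trypsin/Lys-C in the same tube, since every transfer adds to S.
5. Acidify, load onto conditioned C18 tips and acquire the samples in random order.
6. Search with fixed cysteine alkylation only if the samples were alkylated.
7. Inspect reagent and empty-membrane blanks, missed cleavages and replicate variation, then normalise the intensities and compare zones within each animal.

With recovery kept similar across samples, intensity ratios estimate the relative protein abundances that the student wants.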